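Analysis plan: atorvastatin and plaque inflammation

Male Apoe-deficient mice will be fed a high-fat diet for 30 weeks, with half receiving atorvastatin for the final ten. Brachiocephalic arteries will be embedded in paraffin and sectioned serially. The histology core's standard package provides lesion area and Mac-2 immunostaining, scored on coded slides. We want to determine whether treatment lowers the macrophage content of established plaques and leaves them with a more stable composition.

The primary outcome will be CD68-positive area as a percentage of plaque area, so CD68 must be added to the core's order. Mac-2 (galectin-3) labels only some plaque macrophages. That share falls as lesions advance, possibly to well under half, and rises with statin treatment. Mac-2 would therefore probably undercount our controls most, hiding or reversing a benefit. Coding the slides cannot prevent this.

1. We will co-stain three to five sections per mouse for CD68 and galectin-3, with a nuclear counterstain, and keep thresholds constant between groups.
2. We will measure CD68 area and count cells across each entire plaque, treating the mouse as the unit of analysis.
3. For each mouse, we will calculate f as double-positive cells divided by all CD68-positive cells. This will be compared between groups and reported separately as macrophage phenotype.
4. We will check that the treated-to-control CD68 ratio roughly equals the Mac-2 ratio multiplied by f(control)/f(treated). Because areas and counts differ, this is only a consistency check. We will use our own values of f, since published estimates rest on small groups and may depend on antibody, threshold and artery.
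5. We will assess overlap between CD68 and smooth muscle actin, because smooth muscle cells can acquire CD68. They can also lose actin, so we will make no claim about cell origin without lineage tracing.
6. We will quantify collagen, smooth muscle and necrotic core before drawing conclusions about stability.

If the two markers disagree, our conclusion about macrophage content will follow CD68. Mac-2 will be accepted as a proxy only if f proves high and similar in both groups, which is unlikely after 30 weeks. Should CD68 staining be unobtainable, we will report Mac-2-positive area and state that total macrophage content is undetermined.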